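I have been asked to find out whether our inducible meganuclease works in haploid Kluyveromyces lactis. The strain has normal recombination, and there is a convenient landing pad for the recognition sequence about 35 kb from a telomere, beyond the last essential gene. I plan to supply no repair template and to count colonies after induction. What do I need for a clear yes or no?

Most people would plate the cells and take survival to mean no cutting. But recombination-proficient fission yeast nearly all survive a break beside gal1, near a dispensable end, likely by losing about 20 kb and recombining at a repeat. My yeast might do likewise. I will first induce a known active enzyme, measure early cutting by qPCR across the site against an uncut locus, and plate with and without inducer, including no-enzyme and no-site controls. If most sites are cut yet plating stays near normal, I will move the target inward and test again.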